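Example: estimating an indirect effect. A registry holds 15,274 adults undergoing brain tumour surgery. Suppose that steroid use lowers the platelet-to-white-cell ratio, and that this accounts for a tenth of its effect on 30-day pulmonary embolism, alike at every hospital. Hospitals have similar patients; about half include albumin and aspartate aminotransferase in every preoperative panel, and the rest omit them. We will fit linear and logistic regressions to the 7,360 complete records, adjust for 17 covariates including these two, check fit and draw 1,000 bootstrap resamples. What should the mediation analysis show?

Losing 52% of the cohort could distort the mediation if having a complete record depended on the patient's condition. For example, if albumin and aspartate aminotransferase were ordered mainly for sicker people, selection could link steroids, blood counts and embolism artificially. Here, though, the tests follow hospital routine, the hospitals have similar patients, and the mediated share is the same everywhere. Your 7,360 records are 48% of the registry, about what those policies alone would produce, leaving little room for selection by illness. They should behave much like a random half of the cohort.

The real cost is precision. Standard errors will be roughly 1.4 times those from a fully measured cohort. If embolism occurs in roughly 1 to 2% of patients, you will have only about 75 to 150 events. The proportion mediated divides by an estimated total effect, so its bootstrap interval could be wide, particularly if that total effect is modest. This adds scatter without giving a reason to expect a different underlying answer.

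The analysis should show steroids associated with a lower platelet-to-white-cell ratio, a lower ratio associated with more embolism (given that steroids raise the risk), and an indirect effect of around a tenth of the total, with about nine tenths remaining direct. The complete-record estimate applies to the whole registry under your assumptions. Report the indirect effect and its interval alongside the proportion, since sampling error may move the estimate away from 10% and statistical significance is not guaranteed.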